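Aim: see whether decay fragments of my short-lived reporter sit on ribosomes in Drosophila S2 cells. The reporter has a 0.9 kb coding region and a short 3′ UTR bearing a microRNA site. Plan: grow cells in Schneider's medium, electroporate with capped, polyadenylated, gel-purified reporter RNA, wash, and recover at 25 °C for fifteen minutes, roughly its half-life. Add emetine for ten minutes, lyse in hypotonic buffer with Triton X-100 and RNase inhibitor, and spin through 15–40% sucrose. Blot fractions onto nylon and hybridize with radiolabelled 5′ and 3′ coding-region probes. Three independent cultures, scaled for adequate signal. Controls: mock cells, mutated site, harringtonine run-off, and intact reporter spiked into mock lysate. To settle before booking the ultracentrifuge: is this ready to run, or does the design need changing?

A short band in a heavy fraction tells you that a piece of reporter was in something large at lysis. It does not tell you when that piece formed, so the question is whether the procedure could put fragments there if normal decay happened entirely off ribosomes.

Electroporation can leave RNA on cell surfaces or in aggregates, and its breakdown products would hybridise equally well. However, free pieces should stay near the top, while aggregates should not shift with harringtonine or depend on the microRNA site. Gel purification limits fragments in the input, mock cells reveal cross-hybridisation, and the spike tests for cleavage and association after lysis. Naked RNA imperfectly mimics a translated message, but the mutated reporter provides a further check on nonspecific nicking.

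Emetine holds ribosomes already on a message, and is unlikely to load them onto free, uncapped fragments, which initiate poorly.

Could real fragments be missed instead? That happens when transcription keeps supplying full-length RNA, which dominates the blot. Your reporter arrives in one electroporated dose and the cells are washed, so nothing replaces it. After fifteen minutes, about half has gone and the cohort is well into decay. Adding actinomycin D would cost more cultures, gradients and blots, plus a check that it leaves polysomes intact, all to stop a supply that does not exist. No result from that work would alter your plan.

Book the ultracentrifuge and run it as designed, with fifteen minutes of recovery and ten of emetine.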